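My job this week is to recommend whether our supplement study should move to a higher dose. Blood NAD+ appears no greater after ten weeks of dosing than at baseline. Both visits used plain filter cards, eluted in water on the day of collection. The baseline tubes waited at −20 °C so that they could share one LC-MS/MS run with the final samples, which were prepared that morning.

Only the baseline tubes were stored, and that could hide a real response. NAD+ declines in dried spots, yet frozen aqueous extracts can end up around twofold higher. Our participants may have started low, however healthy their baselines look.

I will not recommend escalation from this comparison, or rescale such variable values. Without spare baseline spots under validated storage, I need new before-and-after samples, with each eluate mixed with twice its volume of acetonitrile before freezing. Since the time course is uncertain, I will also measure aliquots fresh and after ten weeks.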